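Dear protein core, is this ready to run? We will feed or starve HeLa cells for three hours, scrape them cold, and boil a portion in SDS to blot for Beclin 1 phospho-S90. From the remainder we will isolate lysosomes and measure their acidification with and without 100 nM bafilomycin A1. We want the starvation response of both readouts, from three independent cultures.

Thanks for the details. When an inhibitor and a signaling readout share an experiment, we ask whether the tool could provoke the signal. Living cells react to what we measure them with, so even controls can be shifted. Three hours in this concentration of bafilomycin raises S90 phosphorylation in fed cells, probably through oxidative stress.

That requires the drug to reach the cells before their phosphorylation is fixed. Yours meets only isolated lysosomes, by which time the blot samples are boiled and in other tubes. Your fed sample is a proper baseline.

Please go ahead as written. Divide phospho-S90 by total Beclin 1 in each lane, then divide the starved value by the fed value for each culture. No additional lanes are needed.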